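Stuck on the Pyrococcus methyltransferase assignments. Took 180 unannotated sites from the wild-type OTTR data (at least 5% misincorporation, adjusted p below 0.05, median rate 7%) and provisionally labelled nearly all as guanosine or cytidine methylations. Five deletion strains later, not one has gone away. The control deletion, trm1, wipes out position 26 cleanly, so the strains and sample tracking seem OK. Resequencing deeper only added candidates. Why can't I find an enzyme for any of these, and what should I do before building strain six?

Most of those 180 sites are probably not methylations. In archaeal OTTR data, background at G and C often exceeds 5%, and deeper sequencing makes more of this systematic error statistically significant. Your trm1 control shows that you can detect a real loss. Also, m5C and ribose methylations, both common in Pyrococcus, usually cause little misincorporation. I'd hold off on strain six.

First, call sites again, requiring rates above 10% for G/C or 5% for A/U, with adjusted p below 0.05. These are starting values, so check them against each base's background. Most of your sites will drop out. Keep those as moderate-confidence candidates, since some may be real.

Then plot mismatches by distance from the read ends, using position 26 for comparison. Enrichment in the terminal two or three bases suggests untrimmed UMI or OTTR-added nucleotides, so correct the trimming or mask those bases. Next, check whether the mismatched base matches a related tRNA, which indicates cross-mapping and calls for collapsing similar references. Look for low base quality or clustering beside strong modifications, and filter accordingly.

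For the survivors, sequence a few unmodified in vitro transcripts through the same workflow. Keep sites that clearly exceed that background in every replicate, and confirm the best by LC-MS/MS, ideally on fragments of an isolated tRNA, since mismatches alone don't establish the chemistry.

Run nucleoside LC-MS on your five existing deletions too, as they may have lost marks that OTTR cannot see. Redundant enzymes and double deletions become worth considering once a chemically confirmed methylation persists.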